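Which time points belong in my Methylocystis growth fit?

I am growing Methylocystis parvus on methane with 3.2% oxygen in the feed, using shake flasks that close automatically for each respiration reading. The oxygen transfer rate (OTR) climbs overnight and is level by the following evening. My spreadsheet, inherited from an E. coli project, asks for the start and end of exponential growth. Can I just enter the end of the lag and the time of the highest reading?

That window would bias your growth rate downward. With so little oxygen, OTR eases into its plateau over several hours, and the sharp corner familiar from air is missing. One likely reason is that the cells draw down headspace oxygen, both within each closure and progressively as demand grows, which weakens transfer. You can look for both effects in the raw oxygen signal, though finding them does not prove the cause.

Graph ln(OTR) versus time and enter the limits of the linear stretch. Leave out the whole shoulder, even though OTR is still rising there.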